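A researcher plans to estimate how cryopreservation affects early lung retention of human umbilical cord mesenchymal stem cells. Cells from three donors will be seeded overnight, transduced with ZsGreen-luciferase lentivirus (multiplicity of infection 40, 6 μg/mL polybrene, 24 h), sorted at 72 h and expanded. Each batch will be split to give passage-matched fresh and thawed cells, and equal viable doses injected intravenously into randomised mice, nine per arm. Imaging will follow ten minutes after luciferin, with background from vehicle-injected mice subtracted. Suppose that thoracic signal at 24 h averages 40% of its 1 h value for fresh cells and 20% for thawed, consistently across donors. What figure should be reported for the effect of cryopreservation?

Report that cryopreservation halved the fraction of the 1 h lung signal remaining at 24 h. This is a thawed-to-fresh ratio of 0.5, or a fall of 20 percentage points, from 40% to 20%. Calculate its confidence interval from the individual mouse ratios, accounting for donor.

Heavy transduction and polybrene can affect these cells, notably by slowing proliferation, so could labelling have caused the difference? Each batch is transduced, sorted and expanded before being split, so both arms share that history. To distort the ratio, labelling would have to leave a substantial sensitivity to freezing in cells that have since recovered and expanded, which there is little reason to expect.

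Passage and viable dose are matched, background is subtracted, and comparing each mouse with its own 1 h value removes most variation in delivered dose and light absorption. Because luciferase needs ATP, the signal follows living cells, and its decline covers both death and departure from the lung. By this measure, thawed cells show 50% lower retention, consistently across the three donors.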